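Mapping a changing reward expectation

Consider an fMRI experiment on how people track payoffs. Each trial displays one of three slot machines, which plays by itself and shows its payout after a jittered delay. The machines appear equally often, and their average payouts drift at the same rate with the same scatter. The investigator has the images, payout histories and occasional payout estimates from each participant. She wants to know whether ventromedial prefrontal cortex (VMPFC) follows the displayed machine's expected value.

Before fitting a value regressor, consider what varies alongside it. When participants select among options, confidence in having selected the better one rises with chosen value and can account for VMPFC activity attributed to it. Those designs require a rating on each trial, with standardised confidence and value entered together.

Here a single machine appears and plays by itself. There is no selection to be right or wrong about, so choice confidence does not arise. Equal exposure, drift and scatter also mean that richer machines are no more predictable than poorer ones. The conventional analysis is appropriate.

1. Fit a learning rule to each participant's payout estimates. After a payout R, update the displayed machine's value by V ← V + α(R − V), where α is a learning rate between 0 and 1.
2. Confirm that the fitted values follow the reported estimates over time. A poorly fitting model weakens the imaging test, so revise it before continuing.
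3. Build a general linear model with machine onset and payout as separate events. Give the occasional estimation screens their own regressor.
4. Modulate onset by V as it stood before that trial's payout, and modulate payout by the prediction error, R − V. Z-score each modulator within participant and run.
5. Convolve these regressors with the haemodynamic response and add motion parameters. Check that the jitter has kept onset and payout regressors distinguishable, and that high-pass filtering preserves most of the variation in V.
6. Extract each participant's mean value coefficient from a VMPFC mask defined independently of these data, and run a one-sample t-test against zero.

A reliably positive coefficient supports the conclusion that VMPFC activity tracks learned expected payout in this task. No confidence regressor is needed for that conclusion.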